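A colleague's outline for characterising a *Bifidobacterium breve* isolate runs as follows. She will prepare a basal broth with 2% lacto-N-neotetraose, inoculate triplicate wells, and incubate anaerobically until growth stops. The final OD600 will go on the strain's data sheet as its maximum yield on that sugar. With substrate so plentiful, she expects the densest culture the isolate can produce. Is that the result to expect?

Add lower concentrations before entering any value as the maximum. I suggest triplicates at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 1.8% beside the planned 2%, all in broth of equal strength. Resuspend and read them after 72 hours.

Plentiful substrate does not guarantee the highest OD. On 2′-fucosyllactose in modified MRS, *B. infantis* ATCC 15697 does best at 0.4–0.8% and loses nearly half of that OD at 2%. Neither the decline nor that optimum can be assumed for *B. breve* on lacto-N-neotetraose, so her 2% reading might be at the maximum or well below it. Three wells at one concentration cannot tell those outcomes apart.

The series can. If OD rises and levels off through 2%, her original reading represents the plateau. If it is still climbing, 2% is simply the best level tested. If it rises and falls, 2% understates the isolate. The data sheet should list each OD with its concentration and take the yield from the highest part of the curve.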